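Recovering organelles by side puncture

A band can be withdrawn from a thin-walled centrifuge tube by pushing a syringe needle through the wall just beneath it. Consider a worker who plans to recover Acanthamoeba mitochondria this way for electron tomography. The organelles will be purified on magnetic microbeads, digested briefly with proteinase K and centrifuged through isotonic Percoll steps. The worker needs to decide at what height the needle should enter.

The height should be chosen after the spin, with the main band in view. Untreated Acanthamoeba mitochondria settle at the 25%/35% boundary, but bead-purified ones briefly exposed to proteinase K settle at 35%/50%. Both of their membranes still look intact by electron microscopy. A needle inserted at a mark copied from untreated runs will therefore enter above the main band and draw the wrong fraction.

Why should digestion produce a denser band? It may detach buoyant membranes of other organelles that had been clinging to the mitochondria. It is also possible that the mitochondria themselves become denser through warming, handling or proteolysis. The cause is unsettled, and the placement of the needle does not depend on it.

Prepare the tube with 2 mL of 50% Percoll under 2 mL of 35% and 4 mL of 25%, keeping sucrose at 0.28 M. After centrifugation, clamp it upright and find the band, expecting it on top of the 50% layer. Puncture just below it and draw about 2 mL.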